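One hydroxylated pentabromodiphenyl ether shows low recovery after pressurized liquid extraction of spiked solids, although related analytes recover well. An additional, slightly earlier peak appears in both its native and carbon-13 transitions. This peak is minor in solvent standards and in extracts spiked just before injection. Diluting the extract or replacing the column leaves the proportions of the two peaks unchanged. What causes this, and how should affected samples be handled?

The likeliest cause is isomerization during extraction, as occurs with 6'-OH-BDE 100, plausibly a Smiles rearrangement if the hydroxyl is ortho to the ether linkage. An isomer retains the same transitions, and its carbon-13 counterpart shows that it formed from the spike. Your controls argue against chromatographic splitting.

With the label added before extraction, locate both peaks in each injection's labeled channel, since matrix shifts retention. Sum their areas in each channel before calculating ratios and recoveries, including in standards and blanks. Ignoring the product risks false negatives. Accept only native peaks that coelute with their label and show the confirmation transition.

Summing assumes similar responses and may still read low, so check and report matrix spike recoveries. Flag detections resting on the product alone, and raise reporting limits where necessary.

If the proportions differ between channels, suspect unequal conversion, an impure standard or a coeluting isomer. For unequal conversion or inadequate signal, try re-extracting by shaking or cool sonication, avoiding alkaline conditions. Comparing spiked solids extracted hot and at room temperature tests whether heat is responsible.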